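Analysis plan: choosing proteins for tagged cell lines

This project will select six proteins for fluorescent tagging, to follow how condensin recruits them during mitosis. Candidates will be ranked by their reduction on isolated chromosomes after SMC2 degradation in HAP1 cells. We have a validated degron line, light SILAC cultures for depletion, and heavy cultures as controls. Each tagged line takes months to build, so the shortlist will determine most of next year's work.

Build the ranking from chromosomes purified separately and combined at equal DNA mass, with histone H4 normalization applied last. If cells were combined before lysis, the apparently fragile depleted chromosomes could be under-recovered by about half, and ordinary chromatin proteins would qualify for tagging. H4 scaling alone may not rescue such data, possibly because co-purifying proteins do not follow chromosome yield.

1. We will select a degradation time that leaves about 80% of cells mitotic, accepting partial depletion to limit contaminating nuclei.
2. We will grow extra cells for depletion, isolate each condition under identical conditions, and pool about three preparations apiece.
3. DNA concentration c will be measured by PicoGreen, within the linear range and before SDS buffer is added.
4. Each pool will contribute a volume m/c, where m is a DNA mass the smaller pool can supply. All later processing will use the mixture.
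5. All raw core histone ratios should lie near one. Otherwise, we will repeat the DNA assay and consider real histone loss before relying on H4.
6. Each protein will be scored as log2(R_protein/R_H4), with R defined as light/heavy. The other condensin subunits should fall selectively and will serve as positive controls.
7. The remaining proteins will be ranked from the most negative score. Because the conditions no longer share isolation errors, small reductions will count only if they recur in independent pools.

Fragility is an inference from one cell line, so we will compare DNA yield per mitotic cell and micrococcal nuclease ladders in ours. Lower yield with unchanged nucleosome spacing would point to poor recovery. The scores also describe only chromosomes that survive isolation, so each of the six candidates must show reduced chromosomal staining in intact cells before tagging begins.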